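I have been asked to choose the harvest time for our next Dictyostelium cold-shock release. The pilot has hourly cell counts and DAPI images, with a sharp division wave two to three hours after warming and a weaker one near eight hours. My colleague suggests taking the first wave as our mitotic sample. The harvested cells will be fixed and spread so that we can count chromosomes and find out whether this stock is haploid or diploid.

I would distrust that first wave if I were defining M/S genes. Its expression poorly matches unperturbed M/S cells, and transcripts peak ahead of division, so I would compare about 5–7 hours with 3 hours instead.

But these cells are for chromosome counts. I need visible condensed chromosomes, and it does not matter which transcripts accompany them. The sharper wave offers the most mitotic figures per slide. I will harvest during the first wave, at the time when the pilot images show the most mitoses, and count well-separated spreads.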